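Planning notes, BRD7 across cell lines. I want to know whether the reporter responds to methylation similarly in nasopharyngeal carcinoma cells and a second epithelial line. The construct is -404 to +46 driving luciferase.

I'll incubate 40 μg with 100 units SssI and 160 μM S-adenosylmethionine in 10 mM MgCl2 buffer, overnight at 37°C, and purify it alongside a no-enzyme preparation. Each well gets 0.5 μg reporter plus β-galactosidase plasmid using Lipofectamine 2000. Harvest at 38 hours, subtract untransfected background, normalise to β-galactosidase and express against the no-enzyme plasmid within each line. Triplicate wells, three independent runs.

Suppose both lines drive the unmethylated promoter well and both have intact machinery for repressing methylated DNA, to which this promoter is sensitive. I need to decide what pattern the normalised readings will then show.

The comparison depends on the plasmid being well methylated, so could an incomplete reaction leave enough active reporter to hide the effect? One unit of SssI nominally protects 1 μg of DNA in an hour, and I have 2.5 units per μg overnight. The DNA holds very roughly 5 to 10 nmol of target cytosines, against 32 nmol of S-adenosylmethionine if I use 200 μl. The cofactor decays at 37°C, but most of the methylation should happen in the first few hours. Magnesium makes the enzyme less processive, so any missed sites should be scattered among heavily methylated molecules. Repression does not require every CpG, and both lines get the same preparation. A few missed sites will not change the pattern.

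The methylation should also last until harvest. The plasmid is not expected to replicate in these cells, so its methyl groups will not be diluted, and 38 hours is ample for it to acquire chromatin and recruit methyl-CpG-binding proteins and their corepressors.

The β-galactosidase plasmid is not treated with SssI, so it corrects for transfection efficiency without cancelling the repression. Expressing each reading against the no-enzyme plasmid in the same line then removes differences in basal promoter strength and sets both controls to 100%.

I expect the same pattern in both lines: strong activity from the no-enzyme plasmid, and normalised luciferase from the methylated plasmid reduced to a small fraction of that, possibly close to background, in all three runs. The residual percentages may differ somewhat, but methylation will strongly repress the BRD7 reporter in both the nasopharyngeal carcinoma cells and the second epithelial line.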